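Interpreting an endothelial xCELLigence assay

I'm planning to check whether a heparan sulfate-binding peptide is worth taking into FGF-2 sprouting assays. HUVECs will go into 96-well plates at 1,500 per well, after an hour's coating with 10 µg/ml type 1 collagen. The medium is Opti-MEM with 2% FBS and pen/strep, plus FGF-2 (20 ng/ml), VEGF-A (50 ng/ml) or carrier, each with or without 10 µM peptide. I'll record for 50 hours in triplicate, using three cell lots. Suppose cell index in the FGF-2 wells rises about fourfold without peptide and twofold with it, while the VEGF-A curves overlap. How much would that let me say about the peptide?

The xCELLigence system measures impedance from cells covering electrodes in the well floor, so cell index combines cell number, spreading and attachment. Over 50 hours from sparse seeding, a sustained rise is a reasonable measure of growth. FGF-2 needs heparan sulfate to form an effective signalling complex with its receptor, so a peptide occupying those chains could plausibly blunt that rise.

Could growth factors in the serum be driving it instead? At 2%, FBS supplies very little FGF-2 compared with your 20 ng/ml, and HUVECs generally grow poorly on so little serum alone. Every well also gets the same medium, so your carrier curves already measure its contribution. Growth above carrier can be credited to the added factor.

Your result, if consistent across the three lots, would say that 10 µM peptide substantially inhibits the HUVEC response to FGF-2 while sparing growth in VEGF-A. The overlapping VEGF-A curves argue against general toxicity or poor attachment to collagen, either of which should lower those wells too. Calculate inhibition from the rise above each matching carrier. For example, if carrier stayed flat, going from fourfold to twofold would remove about two-thirds of the response, while a 1.5-fold carrier rise would make it about four-fifths.

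That pattern fits interference with FGF-2 binding to heparan sulfate, although impedance alone does not establish the mechanism. It is good reason to take the peptide into FGF-2 sprouting assays.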